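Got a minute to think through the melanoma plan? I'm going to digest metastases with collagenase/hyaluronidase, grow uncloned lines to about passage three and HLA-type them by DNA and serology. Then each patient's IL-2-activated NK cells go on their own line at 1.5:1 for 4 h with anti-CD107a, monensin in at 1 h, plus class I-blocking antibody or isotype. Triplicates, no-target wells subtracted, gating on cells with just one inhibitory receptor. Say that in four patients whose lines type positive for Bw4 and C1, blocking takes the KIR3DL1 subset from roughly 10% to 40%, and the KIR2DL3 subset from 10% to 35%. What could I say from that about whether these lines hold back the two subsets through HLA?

You could say that these four lines restrain both NK subsets through HLA class I, in keeping with Bw4 acting on KIR3DL1 and C1 on KIR2DL3. Blocking raises degranulation about fourfold and 3.5-fold over isotype, so both subsets can respond to the tumour and class I normally holds much of that response back. Gating on cells with a single inhibitory receptor ties each effect to its likely ligand, and subtracting no-target wells removes background from IL-2 activation.

Since the lines are uncloned, I did wonder about HLA-loss cells hiding behind a positive typing result. But those cells would trigger the matching subset even with isotype, raising the baseline and shrinking the effect of blocking. They couldn't create the rise. A minority might contribute to your 10%, but if they dominated, you wouldn't gain another 25–30 points by masking class I.

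I'd show the paired values for each patient and conclude that these lines retain enough functional HLA to inhibit both autologous subsets.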